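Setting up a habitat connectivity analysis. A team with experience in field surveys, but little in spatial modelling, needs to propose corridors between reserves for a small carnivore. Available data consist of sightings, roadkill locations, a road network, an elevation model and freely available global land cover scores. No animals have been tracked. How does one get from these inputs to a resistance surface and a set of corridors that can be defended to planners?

Build a simple habitat model, convert it to resistance, and propose the corridors that survive changes in your assumptions.

Put the layers on one projected grid, ideally 30 to 100 m. If your cover scores are at 1 km, add ESA WorldCover to capture narrow habitat strips. Fit Maxent to the sightings using a few cover types and slope, with background points reflecting where people searched. With fewer than about 30 sightings, have several experts score resistance independently instead.

Consensus scores such as EarthEnv mix cover with agreement among source maps, so apparent edge habitat may just be poorly classified ground. If you use them, map each cell's highest land class score. Where suitable areas score unusually low, check finer imagery or visit before assigning low resistance.

Convert suitability to resistance from 1 to 100 using a negative exponential curve, since dispersing animals cross habitat they would not live in. Add roads separately, starting at perhaps 50 for main roads and several hundred for fenced motorways, leaving gaps at usable underpasses.

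Run Linkage Mapper, which needs ArcGIS, for least-cost corridors between reserves, or the free Circuitscape for alternative routes and bottlenecks. Repeat with road costs halved and doubled, and with a linear conversion. Retain routes that appear in most runs and are plausible for the species' dispersal distance.

Hold back the roadkill as a test, comparing predicted crossings at casualty sites with random points on similarly busy roads. Then check bottlenecks on foot and with cameras. Give planners ranked corridor bands, priority crossings and your assumptions, stating that these are predicted routes until movement is confirmed.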